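Dear Mira,

An enzymologist studying an iron-dependent oxygenase would naturally assume that extra iron can only help. Yet if the product contains an oxygen–oxygen bond, the supplement can replace it with an isomer of identical mass, probably because free iron breaks that bond. The enzyme gets credit for the wrong reaction.

Similarly, in a mass spectrometer, bacterial surfactants bearing one sugar can give faint signals for versions bearing two, probably because loose sugar attaches in the ion source. In both cases the procedure does additional chemistry, and its product looks respectable. Now for your proposal.

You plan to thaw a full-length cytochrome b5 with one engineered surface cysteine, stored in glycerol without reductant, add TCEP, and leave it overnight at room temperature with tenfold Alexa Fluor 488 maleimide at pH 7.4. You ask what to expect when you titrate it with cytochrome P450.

Your lingering dye corresponds to the surplus iron, and the protein's amines offer it a second, slower reaction. Fluorescence will no more identify your product than mass identifies theirs. Expect dye on lysines and the amino terminus, and quite possibly a handsome binding curve, which you would wrongly attribute to one position.

The cysteine may carry very little. Some b5 variants form disulfide dimers that resist TCEP, which no analogy predicts and nobody has explained. Treat an aliquot with 10 mM DTT for 30 minutes at room temperature, and confirm on a nonreducing gel that it is all monomer. Then reduce the batch, desalt thoroughly, and label immediately with fivefold dye for two hours. Before titrating, digest some with trypsin and check by tandem mass spectrometry that only the cysteine carries dye.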